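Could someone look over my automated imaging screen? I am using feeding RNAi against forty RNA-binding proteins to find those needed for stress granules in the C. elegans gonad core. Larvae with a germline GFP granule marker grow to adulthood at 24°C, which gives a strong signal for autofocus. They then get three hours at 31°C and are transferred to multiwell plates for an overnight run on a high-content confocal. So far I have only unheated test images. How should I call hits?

**Best answer:** The detail that stands out is growth at 24°C. It keeps germline transgenes bright, but it also nearly removes the large core granules that heat would otherwise induce. With under a tenth of your empty-vector animals likely to respond, a knockdown would have almost nothing left to reduce. Oocyte foci and an hsp-16.2 reporter would both pass quality control, since they still respond in warm-grown worms.

I would rebuild the screen this way.

1. Confirm that your marker remains visible at 20°C. If it silences, use endogenously tagged TIAR-1 or stain for CGH-1.
2. Keep every RNAi and control population fed at 20°C from hatching, and log the real temperature. This change matters most, and you cannot assume that a last-minute shift will substitute.
3. Collect mid-L4s about two days after plating L1s, and age them for 18–20 hours at 20°C.
4. Submerge sealed, seeded plates at 31°C for three hours, holding matched plates at 20°C.
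5. Image straight away in small, staggered batches. Granules dissolve over roughly four hours, so late wells in an overnight run would look like hits.
6. Assign each core to a large, small or absent class, with size thresholds taken from heated and unheated pilot animals grown at 20°C. Mask the perinuclear P granules and analyze oocytes separately.

Look for large granules in roughly nine in ten heated empty-vector animals and hardly any unheated ones before accepting a batch. Then retest knockdowns that fall clearly below their batch control. If control cores fail while oocytes respond, review the incubator log and the strain's genotype before adding heat.

Support for the rearing effect is limited to one laboratory, and its mechanism is unknown. A pilot with empty-vector worms grown at both temperatures will show how it behaves on your platform.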